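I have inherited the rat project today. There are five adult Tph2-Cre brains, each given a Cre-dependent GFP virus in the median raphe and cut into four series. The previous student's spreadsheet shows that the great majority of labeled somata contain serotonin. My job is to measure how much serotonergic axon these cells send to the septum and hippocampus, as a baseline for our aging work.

I should co-stain every target for GFP, serotonin and the serotonin transporter (SERT), and base the measurement on confirmed axons. Tracing everything green would be quicker, but these vectors can express in neurons lacking Cre. The spreadsheet cannot tell me where the exceptions send their axons, and they might converge on one thinly innervated layer.

I will reserve a series running from raphe to septum and titrate the antibodies until fine fibers are clear. Each field needs a confocal stack with the 63×/1.4 lens and a one Airy unit pinhole. A fiber qualifies when either marker runs along it from plane to plane. For each region in each rat, I will record confirmed length and divide it by total GFP length.

What about the remainder? Real serotonin axons can stain faintly, so I will log those fibers as unconfirmed and check that GFP-negative serotonin axons stained at the same depth.

In mice, stray axons can reach about a tenth of the ascending label. I cannot assume that for rats, so I need my own ratios and some injected Cre-negative littermates.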